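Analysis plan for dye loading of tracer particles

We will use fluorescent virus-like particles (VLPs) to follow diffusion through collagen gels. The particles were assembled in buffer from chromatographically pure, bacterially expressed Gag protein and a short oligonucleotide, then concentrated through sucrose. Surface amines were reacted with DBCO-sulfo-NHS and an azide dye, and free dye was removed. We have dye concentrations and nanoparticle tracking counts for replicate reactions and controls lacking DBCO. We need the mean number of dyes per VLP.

Divide the background-corrected dye concentration by the particle concentration, and report the result as mean dyes per VLP. For each reaction, multiply the molar dye concentration by Avogadro's number and divide by particles per litre, allowing for dilutions. Subtract the corresponding value for the control lacking DBCO, which accounts for dye retained without the click reaction. Give the mean and standard deviation across replicates.

This average can mislead when enveloped Gag VLPs are harvested from cell culture. Extracellular vesicles then sediment through the sucrose with them and, even as a minority, can take up nearly all of an amine-directed label. In that setting, one must test whether vesicles alone account for the signal before assigning it to VLPs.

Our particles were assembled from purified protein, so there was no budding step and no vesicle population to collect alongside them. A mock-transfected vesicle control and a vesicle subtraction would have nothing to correct. We will use the ordinary average to choose the tracer concentration for the gels, without implying that every particle carries the same load.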